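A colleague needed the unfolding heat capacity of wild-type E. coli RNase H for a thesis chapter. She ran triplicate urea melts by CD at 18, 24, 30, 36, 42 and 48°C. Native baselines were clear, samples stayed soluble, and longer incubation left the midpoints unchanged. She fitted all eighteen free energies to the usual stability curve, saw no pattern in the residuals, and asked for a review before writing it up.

Her decision to fit every point is right. The known trouble with this protein arises below 15°C, where apparent two-state ΔG stays level instead of declining. Points from that region flatten the fitted curve and pull ΔCp down. Her coldest melt was at 18°C, so none of her data come from there, and the ordinary analysis applies.

The review goes through it in order.

1. Confirm the inputs. She measured the construct she intends to describe, and the baselines and solubility are sound. Midpoints from different incubation times should agree within about 0.1 M, which hers do.

2. Confirm the coverage. Three temperatures would fit three parameters whether or not the model held. Her six leave room for a poor fit to show itself.

3. Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] to all the values, as she did. Temperatures are in kelvin, Ts is where stability peaks, and ΔHs is the unfolding enthalpy at that peak.

4. Read the residuals against temperature. They show no trend, so there is no reason to trim the range. The 18°C melts are especially useful because they anchor the cool side of the maximum.

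5. Leave out the thermal melting temperature. It counts as a ΔG = 0 point only when unfolding is reversible, for example with 80% or more of the CD signal returning on cooling, and she has not measured that.

6. Estimate the uncertainty by drawing three replicates with replacement at each temperature, refitting, and repeating many times. The central 95% of the resulting ΔCp values gives an approximate interval.

Only that last calculation remains to be done. She can then report ΔCp from the complete data set, with its interval, the buffer conditions and the 18–48°C range.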